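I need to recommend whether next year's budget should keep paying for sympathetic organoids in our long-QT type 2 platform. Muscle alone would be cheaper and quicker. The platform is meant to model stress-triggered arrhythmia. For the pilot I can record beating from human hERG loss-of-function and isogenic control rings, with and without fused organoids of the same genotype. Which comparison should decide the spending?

If I compare formats using only isoprenaline, the organoids will look dispensable, because innervated mutants just beat faster on it. Their irregularity appears with nicotine under atropine. That is established for two variants of KCNH2, the hERG gene, in a single background, so the pilot must check our line.

I will give innervated mutants and controls 30 µM nicotine under 100 nM atropine, and 1 µM isoprenaline in a separate run, with calcium set for half-maximal force. My readout will be the change from baseline in interval standard deviation over the first 30 seconds, backed by inspection for extra beats.

Muscle-only mutants must get the nicotine challenge too, since the drugs might act on them directly. Some will be irregular already, so only worsening beyond their own baseline counts.

I should also budget for about 30% nonresponders and verify coupling in innervated controls, looking for nicotine-driven acceleration that propranolol reverses.

If nicotine-treated innervated mutants are the only group to turn irregular, I will recommend that we keep funding the organoids.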